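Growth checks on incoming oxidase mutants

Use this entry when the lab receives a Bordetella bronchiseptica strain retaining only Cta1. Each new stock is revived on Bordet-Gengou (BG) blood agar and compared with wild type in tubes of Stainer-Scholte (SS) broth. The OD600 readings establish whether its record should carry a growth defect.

1. Give the mutant 72 hours on BG at 37°C, because its colonies develop slowly.
2. Restreak it and wild type on SS agar supplemented like the broth. This step matters most, since the mutant fails in broth straight from BG but grows almost normally afterward.
3. Inoculate broth equally from each agar, because the effect is documented in only one background and needs confirming.
4. Flag a defect if both routes fail. Growth from SS agar alone points to the previous medium and need not mean a suppressor, which sequencing can check.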